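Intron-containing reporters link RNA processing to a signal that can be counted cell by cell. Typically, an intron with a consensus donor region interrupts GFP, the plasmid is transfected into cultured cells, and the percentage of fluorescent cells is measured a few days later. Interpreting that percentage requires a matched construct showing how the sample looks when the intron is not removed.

Build this construct by changing both of the first two intron bases. A single substitution, however damaging in natural genes, leaves a substantial fluorescent population here. Consensus flanks probably sustain donor recognition, while high copy number compensates for inefficient splicing. Darkness requires a second hit, in the other donor base or in a flank, meaning the last exon base or intron positions three to six.

Because this rule rests on one overexpressed intron, verify it in your own cells. Include the parent and a transfection marker, and require background fluorescence from the mutant.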